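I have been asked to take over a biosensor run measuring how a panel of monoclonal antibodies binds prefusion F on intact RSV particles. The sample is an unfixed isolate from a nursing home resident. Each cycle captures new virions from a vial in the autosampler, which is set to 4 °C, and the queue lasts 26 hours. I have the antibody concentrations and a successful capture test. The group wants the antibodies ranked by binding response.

That vial worries me, because the last cycles will sample virus chilled for over a day. Many patient isolates fare worse at 4 °C than at 20 °C. Prefusion F could fall substantially while total F holds steady, making late prefusion-specific antibodies look weak. Normalizing to captured material would not correct that.

I will set the compartment to 20 °C and split the queue into runs of an hour or two, each with a fresh aliquot. Warming the original queue would be insufficient, since prefusion F decays at 20 °C too.

Before allowing longer runs, I will dot blot aliquots held at each temperature for 0, 12, 24 and 26 hours. Triplicate spots get AM22 for prefusion signal P, and matching spots get palivizumab for total signal T. After background subtraction, P/(P + T) divided by its starting value tells me relative retention. Chilling is acceptable only if that stays near 1 with adequate T.

Little is known about how widely this conformational loss occurs, so both controls will also bracket every run.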